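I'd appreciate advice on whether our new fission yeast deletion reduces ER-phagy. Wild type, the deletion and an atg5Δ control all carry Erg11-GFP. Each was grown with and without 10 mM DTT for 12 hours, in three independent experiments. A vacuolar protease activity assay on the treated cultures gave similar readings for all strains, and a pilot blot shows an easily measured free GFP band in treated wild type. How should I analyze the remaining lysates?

Most people would start by blotting for GFP and comparing the cleaved fraction between strains, and that is the right choice here.

Cleavage becomes misleading when the samples differ in their ability to digest reporter that has reached the vacuole. DTT can inhibit this digestion, so it may look falsely weak beside nitrogen starvation. Your comparison is between genotypes given the same treatment, and their protease activities under it are similar. Any damping by DTT is therefore shared.

1. Load comparable amounts of lysate, keeping all six samples from an experiment on one gel. This stops differences between transfers from looking like differences between strains.
2. Stain for total protein to check the transfer, then probe with anti-GFP. Record an image within the detector's linear range.
3. Quantify intact Erg11-GFP and released GFP, removing the background from each. For every lane, divide released GFP by the sum of the two bands.
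4. For each strain, show the untreated and treated fractions side by side, and calculate their difference. This helps separate a change in basal turnover from a changed response to DTT.
5. Check that treated atg5Δ cells release little or no GFP. That establishes that the processing depends on autophagy and shows what a complete defect looks like.
6. Compare the deletion with wild type within each experiment. Report the three paired differences, their mean and a confidence interval, treating independent cultures as your replicates.

If the deletion consistently falls near atg5Δ, it has a severe defect in DTT-induced ER-phagy. An intermediate value indicates a partial defect, while a value near wild type means you have detected none at this dose and time. Describe the outcome relative to wild type, since the fraction is not an absolute measure of ER delivered. You can go ahead with the lysates you already have.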